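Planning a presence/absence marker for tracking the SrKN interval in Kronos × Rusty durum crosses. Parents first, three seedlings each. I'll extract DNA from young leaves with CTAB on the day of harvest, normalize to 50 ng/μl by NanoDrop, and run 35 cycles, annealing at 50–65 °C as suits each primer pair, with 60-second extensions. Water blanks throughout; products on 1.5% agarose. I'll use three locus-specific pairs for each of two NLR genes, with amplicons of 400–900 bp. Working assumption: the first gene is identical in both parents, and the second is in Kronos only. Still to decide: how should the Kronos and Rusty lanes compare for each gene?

This marker is scored by a missing band, and a failed PCR also gives an empty lane. To mislead me, though, the failure would have to affect all three primer pairs in all three Rusty seedlings while sparing Kronos. Poor DNA could do that, but the first gene is amplified from the same extracts and would fail too, so the design already checks for it. Fresh CTAB preparations at a nominal 50 ng/μl should provide ample template for 35 cycles, and 60 seconds is enough for 400–900 bp.

For the first gene, all three pairs should give a band of the expected size in every Kronos and Rusty seedling, with no size difference between parents. For the second gene, all three pairs should give their expected bands in Kronos and none in Rusty. Water blanks should be empty.

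The second gene is therefore the dominant presence/absence marker to take into the crosses, with the first serving as the positive control for amplification.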